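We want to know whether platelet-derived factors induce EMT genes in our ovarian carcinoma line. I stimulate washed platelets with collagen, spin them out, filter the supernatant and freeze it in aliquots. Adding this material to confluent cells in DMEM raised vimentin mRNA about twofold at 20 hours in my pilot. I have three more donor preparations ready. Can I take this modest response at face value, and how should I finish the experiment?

Medium calcium is a concern when intact, resting platelets are added to tumor cells. It probably lets them activate before reaching the cells, and a carefully titrated dose of EGTA can then improve induction. You are adding filtered supernatant from platelets that have already been activated and removed. Nothing remains to activate too early, so use ordinary DMEM and analyze the response as usual.

1. Prepare a vehicle by taking platelet-free buffer with collagen through the same spin, filtration and freezing.
2. Match the donor preparations by their starting platelet counts, and thaw each aliquot only once.
3. Grow the cells to the same confluence as in the pilot, then give all wells fresh medium with the same serum content.
4. Treat replicate wells with vehicle or with half, the same and twice the pilot dose of supernatant, keeping added volumes equal. Include 20 ng/mL TGF-β as a positive control.
5. To test dependence on TGF-β signaling, pretreat additional wells with 5 µM SB431542 for 30 minutes before adding supernatant. Give comparison wells the same amount of DMSO.
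6. At 20 hours, check attachment, rinse the cells and extract RNA. Run qPCR with stable reference genes, including controls without template and without reverse transcriptase.
7. Subtract the reference Ct from the vimentin Ct to obtain ΔCt. Subtract the vehicle ΔCt to obtain ΔΔCt, and calculate fold change as 2^(−ΔΔCt), provided amplification efficiencies are near 100%.
8. Average replicate wells within each donor, and calculate the confidence interval across donors on the ΔΔCt scale.

Report baseline vimentin alongside the result, since cells that already express plenty may show a small fold increase. E-cadherin need not fall. If the twofold rise repeats across donors, report it as the response to platelet-released factors at that dose.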